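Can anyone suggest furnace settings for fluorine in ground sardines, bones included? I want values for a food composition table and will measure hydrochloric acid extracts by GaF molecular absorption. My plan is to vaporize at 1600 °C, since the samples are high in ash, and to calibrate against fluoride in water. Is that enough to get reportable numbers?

A quick number from that program could count phosphate interference as fluorine while missing real fluorine because of calcium and acid. The extra heat would not even improve sensitivity, as GaF gives its largest signal near 1200 °C.

The sizes are known for simple solutions with 0.1 mg/L fluoride. There, expect 200 mg/L calcium to remove roughly a fifth of the response at 1600 °C and almost none at 1300 °C. Phosphate at 400 mg/L phosphorus adds roughly half at 1600 °C, against a fifth at 1300 °C.

Use about 1300 °C. Because that is an incomplete cure, dilute toward 0.1 mg/L fluoride and use standard addition for the remaining changes in response. Also examine the region around 211.248 nm, since additions leave spectral overlap untouched.

Those percentages may not carry over to fish extracts. To check your conditions, run replicate fluoride recoveries at 1300 °C and any hotter setting you still want, each against an acid-matched standard at that temperature. Add calcium and phosphate separately at your extracts' levels, so opposite errors cannot hide each other. Unless a hotter program is validated for sardines, build your table from the 1300 °C results.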